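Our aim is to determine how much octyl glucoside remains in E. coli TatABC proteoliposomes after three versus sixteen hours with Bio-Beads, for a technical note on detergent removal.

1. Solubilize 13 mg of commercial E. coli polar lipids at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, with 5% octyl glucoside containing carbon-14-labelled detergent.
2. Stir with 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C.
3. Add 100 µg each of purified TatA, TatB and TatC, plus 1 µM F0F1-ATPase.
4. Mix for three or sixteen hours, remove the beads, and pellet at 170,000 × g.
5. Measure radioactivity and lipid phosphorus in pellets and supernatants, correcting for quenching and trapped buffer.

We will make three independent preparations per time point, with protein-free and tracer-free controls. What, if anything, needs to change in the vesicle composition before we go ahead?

The quantity being measured is detergent per lipid, so I am judging the composition by whether it could distort that ratio. E. coli polar lipids are a natural choice for these proteins. Whether the vesicles hold a proton gradient or support Tat transport would matter in a functional assay, but counting carbon-14 depends on neither.

I wondered whether the ATPase adds enough protein to dominate detergent binding. The volume is about 0.65 mL, so 1 µM is roughly 0.35 mg, and the Tat proteins bring the total to about 0.65 mg. Lipid still outweighs protein twentyfold, so I expect it to govern retention, and the protein-free controls should expose any sizeable protein contribution. HEPES adds no phosphorus to confuse the lipid assay, while quenching, background and trapped buffer are already accounted for.

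The detergent balance is tighter. There are about 32 mg of octyl glucoside, and 200 mg of beads, at a capacity of very roughly 0.1 to 0.15 mg per mg, may not take it all up. The two time points could therefore look alike because the beads are full, and some lipid could remain in mixed micelles. That would still be a true result for this protocol, and measuring both radioactivity and phosphorus in the supernatants will let you recognise it. It gives me no reason to alter the lipids or proteins.

The one thing the tracer cannot report directly is detergent arriving with the protein stocks. Unlabelled octyl glucoside added at step 3 would dilute the label, making the original specific activity underestimate what remains, and a different detergent would go uncounted. I expect this to be minor if the stocks are concentrated, and it can be handled in the calculation.

I am confident that nothing in the vesicle composition needs to change for this aim. Go ahead with it as written, accounting for any detergent in the protein stocks when you convert counts to amounts.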